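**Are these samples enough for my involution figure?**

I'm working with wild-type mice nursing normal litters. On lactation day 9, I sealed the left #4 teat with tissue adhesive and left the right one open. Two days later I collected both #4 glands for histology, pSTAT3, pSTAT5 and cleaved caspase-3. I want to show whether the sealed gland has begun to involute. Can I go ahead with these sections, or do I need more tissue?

Taking only #4 is standard, and its weakness is that it cannot speak for the other four pairs. That matters when someone is explaining underweight pups after a change affecting the whole mother. Thoracic #3 may then be regressing despite normal markers in #4, so both positions need a full analysis.

You sealed one particular teat and are asking about the gland behind it. You have collected that very gland, along with an open control from the same position in the same animal. Nothing in your conclusion depends on #4 representing the rest, so go ahead with the sections you have.

Score comparable regions on both sides, blind to treatment, and average the fields to get one value per gland. Subtract open from sealed for each mouse, and analyze those paired differences with the dam as the replicate. Look for increased pSTAT3 and cleaved caspase-3 with reduced pSTAT5. Record alveolar structure too, bearing in mind that trapped milk can keep alveoli distended this early. Describe the result as a local response of the sealed #4 gland.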